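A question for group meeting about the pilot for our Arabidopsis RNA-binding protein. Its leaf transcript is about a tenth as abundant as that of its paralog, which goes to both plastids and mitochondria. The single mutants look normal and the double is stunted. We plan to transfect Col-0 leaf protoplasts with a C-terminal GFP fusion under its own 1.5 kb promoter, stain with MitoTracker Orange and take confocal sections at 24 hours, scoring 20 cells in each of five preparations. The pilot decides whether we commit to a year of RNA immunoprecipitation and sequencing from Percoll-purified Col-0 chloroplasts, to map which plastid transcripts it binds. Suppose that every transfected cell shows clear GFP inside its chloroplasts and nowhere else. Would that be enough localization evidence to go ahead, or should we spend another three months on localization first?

The year of work depends on the protein being inside chloroplasts, so I would ask whether anything could put that signal there falsely.

Transfected protoplasts can overexpress even from a native promoter, but excess protein tends to back up in the cytosol or at the envelope, and would hardly give clean import in every cell. The C-terminal tag leaves an N-terminal transit peptide free. If GFP were clipped off before import, it should appear in the cytosol and nucleus, and if it were clipped afterwards, the protein would still have got in. Chlorophyll bleed-through is easily recognized against untransfected cells in the same preparations, and should not pass for clear GFP. A hundred concordant cells from five preparations is ample.

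Could some protein also go to mitochondria? Given the paralog and the low expression, a faint pool could escape detection, so I would not claim exclusive targeting. But that would not undo the plastid pool, which is what you will be purifying. Mitochondrial RNA carried through the Percoll gradient would largely map to its own genome. Likewise, the stunted double mutant suggests overlapping function, which fits a shared plastid location without requiring the two proteins to share every compartment.

After purification, the protein has to be captured from the lysate. Transcript levels need not predict protein levels, but a potentially more abundant paralog in the same chloroplasts could be pulled down by a cross-reacting antibody. That is a question about the immunoprecipitation, and more localization would not answer it.

Yes, go ahead and skip the extra three months. I am confident that this result would establish plastid targeting well enough for your purpose. In the first pull-down, include chloroplasts from your protein's single mutant as the negative control, so that you know the recovered protein and RNA depend on the right gene.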